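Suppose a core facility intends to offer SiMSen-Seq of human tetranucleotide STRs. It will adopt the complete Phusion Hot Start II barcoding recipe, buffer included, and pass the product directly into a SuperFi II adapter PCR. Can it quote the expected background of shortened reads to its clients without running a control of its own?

Stutter comes from strand slippage, which fidelity ratings do not measure. Its level must therefore be read from the data, as s = n−1 reads ÷ parent allele reads.

Consensus leaves about s/3. SuperFi II barcoding starts near twice Phusion's value and stays there on average, so Phusion is the right start, giving roughly 5% raw and 1–2% after consensus.

Those figures average across loci and describe whole reagent systems, so a client's limits need local values. Barcode 1 ng of known single-source DNA, measure both stutter values and the STR read fraction, and quote those.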